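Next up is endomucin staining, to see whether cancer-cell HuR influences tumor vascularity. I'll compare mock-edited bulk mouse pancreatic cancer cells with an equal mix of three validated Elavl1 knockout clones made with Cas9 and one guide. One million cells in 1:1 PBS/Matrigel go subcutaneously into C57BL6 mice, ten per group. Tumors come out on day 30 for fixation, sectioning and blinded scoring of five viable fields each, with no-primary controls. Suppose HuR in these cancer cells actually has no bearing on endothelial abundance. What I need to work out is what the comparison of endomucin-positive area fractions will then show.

Comparing edited and control cells assumes that they are interchangeable apart from the target gene. That holds best for a uniform line, whereas pancreatic cancer lines can contain subclones that recruit stroma differently. Your knockout arm samples three founders while the control averages many, so an inherited quirk could appear in all ten mice. As a rough estimate, with 30% variation between tumors, you would need a group difference approaching 30% to see it clearly. If clones differ in vascularity by roughly 20%, mixing three reduces the typical offset to about 12%. A convincing false difference is therefore possible, particularly if one unusual clone takes over, but it isn't the likeliest outcome. A shared off-target edit is less likely still, since it would have to recur across clones and affect vessel recruitment.

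Area fraction also relies on the marker and the sampled tissue being comparable. Endomucin labels capillary and venous endothelium well in mouse tissue, and those vessels come from unedited hosts in both groups. Matrigel is shared and should be substantially remodeled by day 30. If knockout tumors are smaller, they could have a different balance of rim and core, but scoring viable tissue removes the major distortion from necrosis. A large bias would require fields drawn mainly from the rim in one group and the core in the other, which consistent sampling prevents.

If HuR has no bearing on endothelial abundance, expect similar endomucin-positive area fractions, with overlapping groups, a ratio near one and most likely no significant difference. That can hold even if the tumors differ in size. Any small clonal offset has no predictable direction. Should a clear difference appear, re-expressing HuR in the knockout mix would be the way to test it before attributing it to HuR.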